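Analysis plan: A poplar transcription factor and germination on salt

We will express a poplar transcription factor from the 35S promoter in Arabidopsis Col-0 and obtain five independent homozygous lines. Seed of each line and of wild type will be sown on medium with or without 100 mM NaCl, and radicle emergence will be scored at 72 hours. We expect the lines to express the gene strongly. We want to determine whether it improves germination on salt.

The natural first move is to verify expression in unstressed seedlings and go straight to germination counts. However, a 35S transcript can fall steeply under salt across independent lines. Willow SmAP2-17 does this in Col-0 on 100 mM NaCl, and the loss likely conceals its protective effect. We will check our gene before interpreting germination.

1. We will grow all five lines and wild type on both media, with three biological replicates each.
2. We will harvest germinating seed at 48–72 hours, so that the RNA reflects the assay's own dose, stage and timing.
3. We will run qRT-PCR with reference genes that stay stable under salt and calculate ΔCt = Ct(transgene) − mean Ct(references).
4. For each line, we will calculate retention = 2^−(ΔCt on salt − ΔCt in control). A value near one indicates stable expression, while a two-cycle rise in ΔCt means a quarter remains. Drops will be judged against variation among replicates.
5. If some lines hold their expression, we will first try those with the lowest ΔCt on salt and interpret them normally.
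6. If all lines drop, we will test an unrelated reporter with the same promoter and terminator. A falling reporter points to those shared elements, and a stable one points to our transcript.
7. With a stable reporter, we will search our transcript for sites complementary to stress-induced Arabidopsis microRNAs, disrupt them with synonymous changes and make new lines. A microRNA is only one possible cause, as unrelated silencing could also be responsible, and recoding is workable without being shown to beat other remedies. Native, recoded and wild-type plants will be assayed together on both media, bearing in mind that insertion site, seed batch and starting expression can differ.

Retention will be reported beside every germination result. We will classify a lack of protection as inconclusive when transcript falls across lines, and call the gene ineffective only when its transcript persists.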